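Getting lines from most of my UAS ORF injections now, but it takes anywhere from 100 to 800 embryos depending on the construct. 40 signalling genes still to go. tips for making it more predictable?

Standardise the injections, then separate ordinary bad luck from construct toxicity. Some of that spread is simply sampling: if you average one founder per 150 embryos, about a quarter of 200-embryo batches will give nothing. Repeated failure with poor survival is more informative than one empty batch.

Assuming you use phiC31, stick to one efficient landing site, such as attP40, attP2 or ZH-86Fb, with a germline integrase source. Use sequence-verified, endotoxin-free DNA at a fixed concentration, around 200 to 300 ng/µl, and spin it hard before loading. Inject before pole cells form, budget 250 embryos per construct, and include a plasmid known to work whenever you change the stock or operator.

For each construct, record embryos injected, larvae, adults, fertile adults and founders. Poor hatching usually points to injection damage or the prep, so remake the DNA and check the control. Normal hatching followed by larval or pupal losses with particular constructs suggests leaky expression from the injected plasmid. Plenty of fertile adults without founders suggests poor delivery, a large insert or an attB or integrase problem. Your existing records may already show which applies to the 800-embryo cases.

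With signalling genes, I would sort the remaining 40 in advance. Potent secreted ligands, activated receptors or kinases, and cell death inducers are the likeliest to cause trouble even without Gal4. Untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill injected animals in pUASTattB, so start any Wnts in a backbone with gypsy insulators flanking the cassette. Their toxicity varies between labs, so check survival in the first batch beside a harmless control. Insulators can change induced expression, so use the same backbone for lines you will compare. Put the other risky genes, and any Wnt that still kills, in a vector with an FRT-flanked stop cassette ahead of the ORF, then remove it with FLP once the line exists. For the rest, set a stopping rule: after about 50 fertile G0s without a founder, or two batches with heavy late mortality, diagnose or redesign before injecting again.

Check FlyORF and Bloomington first, since some of the 40 probably exist already. You can also inject the benign constructs in pools of five to ten of similar size, identify individual transformants by PCR and sequencing, and reinject only the missing ones. Keep suspected toxic constructs out, as one can spoil a whole pool.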